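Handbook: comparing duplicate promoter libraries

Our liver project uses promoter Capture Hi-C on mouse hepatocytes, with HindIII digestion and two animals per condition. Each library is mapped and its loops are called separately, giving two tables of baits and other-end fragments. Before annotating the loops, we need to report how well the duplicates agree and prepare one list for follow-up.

Each library samples few of the available ligation products, so one loop often peaks on different fragments in good duplicates. Exact agreement runs from under 10% with ChiCMaxima to about half with GOTHiC, whose loops are not necessarily better.

1. Exclude trans contacts, which are too sparse, and bait-to-bait contacts, which double capture inflates.
2. Measure each call's distance to the nearest call for that bait in the other animal. This shows how far peaks shift.
3. Choose a tolerance from those distances, starting at 20 kb, and keep calls supported within it in both animals. This is the essential step, because an exact join discards shifted peaks.
4. Report exact and tolerant agreement with denominators, since the matching rule changes the answer.
5. Overlay quantile-normalized, smoothed bait profiles and check enrichment for CTCF, H3K27ac and H3K4me1 under both rules. Results vary between labs, so confirm that recovered calls sit on shared peaks.
6. Annotate regions, because 20 kb is too coarse to identify individual enhancers.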